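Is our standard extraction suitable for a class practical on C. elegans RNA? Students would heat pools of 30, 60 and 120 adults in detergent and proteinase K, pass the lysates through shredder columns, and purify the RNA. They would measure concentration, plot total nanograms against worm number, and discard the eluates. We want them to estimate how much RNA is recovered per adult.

Yes, it suits this exercise. Heated digestion does leave C. elegans RNA degraded, which matters when you need intact transcripts, as in full-length cDNA sequencing. For that work you would skip digestion, chill the worms in RNAlater on dry ice, and bead-mill in RLT buffer. Your students, however, measure only the amount and then throw the RNA away. Both extractions recover about the same quantity, so changing would not improve their answer. Keep your protocol, multiply concentration by elution volume, and take the slope of the plot as yield per adult.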